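In Σ1278b yeast grown on ammonium without Can1 substrates, cycloheximide sends Can1-GFP to the vacuole through ubiquitylation that requires the Bul1/2 alpha-arrestins, and Art1 is dispensable. On proline, limited evidence suggests that neither Art1 nor Bul1/2 is required, for unknown reasons. Choosing proline for its low TORC1 activity could therefore make you overlook the Bul1/2 route.

You do not need that low baseline, because cycloheximide raises Npr1 phosphorylation, a TORC1 readout, even on ammonium. TORC1 hyperactivation is a likely trigger for the endocytosis, possibly helped by blocked recycling.

Proline remains suitable when your question concerns proline-grown cells, Npr1 phosphorylation or the response to added ammonium. Ammonium-triggered Can1 endocytosis also requires Bul1/2, but vacuolar sorting is inefficient, so delete YPT6 to block recycling and make it clearly visible. Adding ammonium does not tell you which adaptors cycloheximide uses.

One working recipe is to express Can1-GFP from the GAL1 promoter at 29 °C in minimal medium at pH 6.1, with 2–3% galactose and 10 mM ammonium sulfate. Add 3% glucose for one hour, then 50 µg/mL cycloheximide for three hours, and image alongside untreated cells. Leave out arginine, which triggers mainly Art1-dependent endocytosis, and also lysine and histidine, which may expose the Art1 recognition site. Use wild-type Can1, since the E184Q variant responds through Art1 even in this medium.

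Include 5 mM arginine separately as a positive control, expecting ART1 deletion to reduce that response strongly without abolishing it. Immunoblot for Can1 ubiquitin conjugates after 30 minutes of cycloheximide. Confirm TORC1 stimulation through slower Npr1 migration, which is suppressed by adding 200 ng/mL rapamycin 15 minutes after cycloheximide.

For another transporter or strain background, omit the transporter's substrates and first compare wild-type and art1Δ bul1Δ bul2Δ cells on both nitrogen sources, with and without cycloheximide. Separate Art1 from Bul1/2 in a medium where the wild type responds and the triple mutant is protected. Wherever the mutant still responds, report these adaptors as not required there, and test Rsp5 and other arrestins.

For Can1 in Σ1278b, grow cells on ammonium without Can1 substrates, compare wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains, and report the adaptor requirement together with the medium.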